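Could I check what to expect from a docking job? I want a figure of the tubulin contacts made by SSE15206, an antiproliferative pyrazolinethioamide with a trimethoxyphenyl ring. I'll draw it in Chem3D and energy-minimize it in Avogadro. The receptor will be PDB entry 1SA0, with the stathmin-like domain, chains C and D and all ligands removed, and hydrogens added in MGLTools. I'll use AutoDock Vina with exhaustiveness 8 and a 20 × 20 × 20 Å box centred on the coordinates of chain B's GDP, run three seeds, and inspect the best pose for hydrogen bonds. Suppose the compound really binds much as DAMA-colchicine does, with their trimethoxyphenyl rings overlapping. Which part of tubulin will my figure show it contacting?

The thing to check first is where Vina is allowed to look. Box-based docking assumes that the search volume contains the real site, and it returns a best pose whether or not that is true.

In 1SA0, chain B is β-tubulin. Its GDP occupies the exchangeable nucleotide site, towards the end of the subunit facing away from chain A. DAMA-colchicine binds towards the other end, at the interface with α-tubulin, near chain A's GTP. The GDP and colchicine sites are roughly 20 to 25 Å apart, while your box extends only 10 Å from its centre along each axis. Even if a corner approaches the colchicine pocket, the whole ligand has to fit inside the box, so the true pose is out of reach.

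Removing all ligands also empties the GDP pocket, leaving an inviting cavity in the middle of the box with plenty of hydrogen-bond partners. In real tubulin, nucleotide occupies that space. Your three seeds may agree and give respectable scores, but they will all have searched the same wrong region.

Your figure will therefore most likely show SSE15206 in or beside β-tubulin's vacated GDP pocket, contacting residues such as Gln11, Cys12, the phosphate-binding loop around 140 to 146, Asn206, Tyr224 and Asn228. Those contacts would be an artefact of the setup. Recentre the box on the DAMA-colchicine bound between chains A and B, taking its coordinates before deleting it, and keep the nucleotides and magnesium. Redock DAMA-colchicine first to check that you recover its crystal pose, ideally within about 2 Å. If your compound binds as you suppose, its trimethoxyphenyl ring should then lie near β-Cys241, Leu248, Ala250, Leu255 and Ala316, with the rest extending towards β-Asn258, β-Lys352 and the α-tubulin loop around Thr179 to Val181.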